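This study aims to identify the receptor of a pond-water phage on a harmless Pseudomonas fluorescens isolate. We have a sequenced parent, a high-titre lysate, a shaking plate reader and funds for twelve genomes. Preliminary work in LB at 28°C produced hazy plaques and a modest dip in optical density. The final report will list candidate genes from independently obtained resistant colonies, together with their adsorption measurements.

The natural first attempt is to sequence whatever survives in LB. We will not do so, because sensitive cells displaying little receptor can outnumber true mutants.

The first analysis will instead choose the medium. Cultures at 10⁵ CFU/mL will be followed for 24 hours, with and without phage at a multiplicity of 1, in LB and MOPS medium with 20 mM acetate, calcium and iron. Selection will proceed only where the infected-to-control area ratio is low and clearing is visible. Benefits of minimal medium vary between laboratories, so this comparison is our check. The chosen medium will be fixed from preculture through validation.

Ninety 200 µL wells will each receive 10⁸ PFU and N exponential cells, initially 10⁴–10⁵. After 36–48 hours, K clear wells give a mutant frequency of −ln(K/90)/N. We will adjust N until K is 20–80. Universal growth with sensitive survivors will send us back to choosing conditions.

Independent survivors will be streaked three times, retested and sequenced. Assigning a receptor will require lost adsorption, with complementation restoring both adsorption and plaquing.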